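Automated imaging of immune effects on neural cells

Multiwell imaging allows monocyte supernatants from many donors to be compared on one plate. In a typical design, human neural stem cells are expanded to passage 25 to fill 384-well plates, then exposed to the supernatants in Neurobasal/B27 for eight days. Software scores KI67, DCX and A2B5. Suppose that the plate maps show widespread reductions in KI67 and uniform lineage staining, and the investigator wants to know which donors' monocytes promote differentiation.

A screen can rank donors only if its recipient cells are able to respond. Neurobasal/B27 may obscure differentiation in every well while permitting the fall in KI67. The expansion needed to fill the plates may separately cost the cells their glial response. Calling all donors negative would therefore be premature.

Rebuild the assay around cells below passage 10 in KnockOut DMEM/F-12 containing 2% B27. On pilot plates, compare this with Neurobasal/B27 using identical supernatants at 5%, 12.5% and 25% for eight days. Each base needs a known inducer and dose-matched medium incubated without cells. Expect any marker increases to be modest, probably under twofold, and replicate independently.

Model each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment) + (1 | donor). The interactions indicate whether the base alters responsiveness, which plate averages cannot show. Rank donors in a base with a clear inducer response and low variability.

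The pilot matters because the medium effect is unexplained and has not been established across lines. Hits indicate early marker changes and do not demonstrate terminal differentiation.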